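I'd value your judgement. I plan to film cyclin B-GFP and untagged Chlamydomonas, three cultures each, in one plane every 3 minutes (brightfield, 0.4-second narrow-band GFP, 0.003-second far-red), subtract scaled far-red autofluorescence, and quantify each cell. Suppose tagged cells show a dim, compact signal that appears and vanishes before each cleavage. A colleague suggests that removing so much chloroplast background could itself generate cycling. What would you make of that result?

Let's start with what the camera sees. The GFP channel collects GFP plus some chloroplast autofluorescence, while the far-red channel reports essentially chlorophyll alone. After subtraction we have GFP, noise, and whatever background our scale factor gets wrong. Your colleague has a fair point, because a few percent of a large background could rival a dim signal, and the chloroplast changes shape and position as the cell divides.

So let's imagine there were no detectable cyclin B-GFP. What would we see? A scaling error would leave a broad, cup-shaped or lobed residual following the chloroplast, and movement between exposures would leave paired bright and dark edges. To imitate our result, the error would have to form a compact spot and switch on and off before every cleavage. More decisively, it would have to do so only in tagged cells. The untagged cells have the same pigments and go through the same rearrangements, so with identical imaging and subtraction they should show the same artefact. We can also look for the spot in the raw GFP frames, and check that it survives modest changes in the scale factor.

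Could a steady GFP signal simply drift out of our single plane? The nucleus does move around division, so that could distort an individual trace. But it is unlikely to produce the same appearance and disappearance across successive divisions in differently oriented cells, and defocus would tend to blur the spot first.

Provided the untagged cells lack the compact pulse, as I would expect, we should read this as real cyclin B-GFP accumulation and loss with each division, consistent with nuclear accumulation followed by mitotic destruction. Subtraction is an unlikely explanation, and your design already tests it. We can report timing relative to cleavage to about one 3-minute frame, treating single-plane intensities as relative measurements.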